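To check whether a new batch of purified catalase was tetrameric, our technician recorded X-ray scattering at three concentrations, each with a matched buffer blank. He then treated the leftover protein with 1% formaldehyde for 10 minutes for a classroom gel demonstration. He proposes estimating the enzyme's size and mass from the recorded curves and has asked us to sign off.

His analysis can go ahead. Exposure to 1% formaldehyde can aggregate a purified enzyme within minutes and exaggerate its size, but these curves were recorded before any was added. They need no repeat with gentler chemistry. He should subtract the blanks and fit ln I against q², where I is intensity and q is the scattering vector. The slope equals −Rg²/3, giving the radius of gyration, provided qRg stays below about 1.3. After checking for concentration dependence, he can estimate mass from calibrated forward intensity and compare it with the tetramer's.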